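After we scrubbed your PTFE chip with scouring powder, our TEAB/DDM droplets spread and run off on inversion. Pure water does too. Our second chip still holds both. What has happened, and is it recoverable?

The powder has most likely scratched the PTFE and left mineral grit and surfactant in the surface. Clean PTFE repels water even when roughened, so the spreading points to residue, which may be removable. Your second chip and the water test clear the buffer.

1. Rinse thoroughly with warm water, then sonicate for 10 to 15 minutes each in ultrapure water, isopropanol and fresh water. Dry completely.

2. Compare water droplets on both chips at your usual volume, including inversion.

3. If they still spread, soak the PTFE, without any metal fittings, in about 1 M hydrochloric acid for 30 to 60 minutes, then repeat the rinses. This dissolves carbonate abrasive, though not silica or feldspar.

4. Once water beads and holds, test TEAB/DDM through a full mock incubation, since it wets more readily. Run that blank by LC-MS to check for detergent before risking samples.

If droplets still spread, or bead but fall off, embedded grit or altered well surfaces and rims are the likely problem. Washing won't fix that, so have a workshop skim the face and recut the wells, or replace the chip.

Use the second chip meanwhile, and keep it out of the baths used for the scrubbed one. For routine cleaning, stick to solvent rinses and sonication.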